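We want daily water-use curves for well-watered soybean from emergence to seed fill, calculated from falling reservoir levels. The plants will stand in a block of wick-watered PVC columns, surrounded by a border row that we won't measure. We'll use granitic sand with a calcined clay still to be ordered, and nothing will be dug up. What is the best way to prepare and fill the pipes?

Best answer: Your measurement never involves the roots, which makes it easy to treat their surroundings as mere plumbing. Yet a rig can move and meter water perfectly while changing the plant that uses it.

In these columns, leaving out the root-extraction sleeve gives stunted, shallow-rooted soybean, although the reason hasn't been identified. Smaller plants will generally draw less water, so accurate reservoir readings could still understate a healthy plant's demand. Sleeving only the measured plants introduces another error, because undersized borders give their neighbours less shade. The clay could also cut your curves short, since some that wicks well causes leaf necrosis and often early death.

Buy a small amount of clay first, and grow soybean to maturity with it in lined columns. Order that same product only if the plants stay healthy, whatever the moisture readings say. Then insert polyethylene tubing in every rooting pipe, including the whole border row. Keep its bottom open so the fill rests on the nylon mesh, and add 60% sand and 40% clay by volume, tapping to settle it. Saturate from above and drain for about four days before sowing.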